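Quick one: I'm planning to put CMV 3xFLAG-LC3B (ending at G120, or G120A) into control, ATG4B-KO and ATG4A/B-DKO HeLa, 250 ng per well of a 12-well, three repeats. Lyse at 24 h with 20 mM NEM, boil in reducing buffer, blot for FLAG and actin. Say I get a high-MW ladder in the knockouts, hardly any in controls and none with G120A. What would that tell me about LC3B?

It would tell you that LC3B can be covalently attached to other proteins through its C-terminal glycine, much as ubiquitin is, and that ATG4 normally keeps those conjugates scarce, most simply by cutting LC3B off again.

Your construct already ends at G120, so it needs no priming, and the knockouts therefore report on removal. A ladder that survives boiling in reducing buffer points to a stable bond, probably an isopeptide, since disulfides, thioesters and noncovalent complexes should come apart. Lipidation can't explain it, because LC3B-II runs just below the free protein. The empty G120A lanes, given similar expression, tie the ladder to conjugation and argue against aggregation. NEM inactivates the cysteine-dependent enzymes at lysis, so the difference arose in the cells.

Could CMV-driven overexpression be creating the ladder? If abundance alone were enough, the controls given the same 250 ng would have it too, and your free FLAG band will show whether levels match. Extra LC3B may well raise the yield or broaden the range of targets, so the blot doesn't measure endogenous modification, but that wouldn't explain away a ladder that needs both G120 and loss of the protease.

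Seeing it in the single knockout makes ATG4B the main enzyme holding the conjugates down, and a stronger ladder in the double would suggest that ATG4A helps. I'd run it as planned.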